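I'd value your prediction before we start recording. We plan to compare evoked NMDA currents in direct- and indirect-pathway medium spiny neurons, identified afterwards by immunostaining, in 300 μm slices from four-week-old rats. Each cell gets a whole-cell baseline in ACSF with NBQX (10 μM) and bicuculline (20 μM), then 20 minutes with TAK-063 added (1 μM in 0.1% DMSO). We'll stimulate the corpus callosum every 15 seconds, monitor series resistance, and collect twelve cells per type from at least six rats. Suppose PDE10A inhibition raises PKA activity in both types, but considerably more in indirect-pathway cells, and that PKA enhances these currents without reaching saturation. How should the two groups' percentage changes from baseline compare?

I picture one of these neurons from the moment of break-in. Its soma starts exchanging contents with the pipette within minutes, so my first concern is whether it can still mount a cAMP response when the drug arrives, perhaps ten minutes later. To erase the difference, washout would have to disable most signalling at the synapses. But those lie on spines along thin dendrites, where cyclase and PDE10A are membrane-associated and PKA is anchored. With ATP and GTP in the pipette, I'd expect some blunting at most.

Next, TAK-063 soaks into the slice and crosses the membrane. At 1 μM it is far above its inhibitory potency, so twenty minutes should allow both penetration and phosphorylation. Meanwhile, one stimulus every 15 seconds is unlikely to induce much plasticity.

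The cell also meets DMSO at this point, and I wonder whether that could change its currents. To overturn the comparison, the solvent would need a sizeable effect that differed between the two cell types. At 0.1%, any effect should be small and shared, and including it in the baseline ACSF removes the step change.

I therefore expect NMDA currents to grow in both groups, with a larger percentage increase in indirect-pathway cells. Without saturation, their greater rise in PKA activity should yield greater enhancement, although not necessarily in proportion. I'd compare the last five minutes in drug with each cell's own baseline.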